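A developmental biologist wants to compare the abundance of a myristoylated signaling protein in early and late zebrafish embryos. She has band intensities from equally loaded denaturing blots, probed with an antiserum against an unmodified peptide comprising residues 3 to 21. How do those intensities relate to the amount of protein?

Let T be total protein, u its unmodified fraction, and k the signal per unmodified molecule. If myristoylated molecules give r times that signal, and signals add, then

S = kT[u + r(1 − u)].

Reading S as abundance assumes r = 1. Yet myristate just outside the immunogen can push r toward zero, leaving S ≈ kTu. Abundant, fully modified protein then gives almost no band.

Only one antiserum supports this, so measure r by blotting equal amounts of verified modified and unmodified standards. If r is small, measure T through a distant epitope.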